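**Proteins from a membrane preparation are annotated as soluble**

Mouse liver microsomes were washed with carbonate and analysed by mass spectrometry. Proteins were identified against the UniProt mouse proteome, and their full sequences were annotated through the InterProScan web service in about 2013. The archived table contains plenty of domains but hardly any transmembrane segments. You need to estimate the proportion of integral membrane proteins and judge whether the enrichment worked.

**Likely cause:** Every query was an exact copy of a UniProt sequence. The service could then skip transmembrane output silently, probably because it supplied precomputed matches from which licensed programs were excluded. Counting helices in that table can make a good preparation look poor.

**Fix:** Before repeating any bench work, mark the blanks as undetermined. Export the full sequences, run TMHMM and SignalP on them directly, and recount, setting aside N-terminal hits that are better explained as signal peptides. Retain the existing domains. Count a protein as predicted soluble only after a verified run on its complete sequence finds no anchor.

**If you must use InterProScan:** Switch off the match lookup and check that both predictors are available. Where lookup cannot be disabled, introduce one documented conservative change per sequence in temporary copies, clear of termini, hydrophobic regions and catalytic motifs. Renaming headers does nothing, because recognition depends on the residues.

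**Confirmation:** This behaviour is thinly documented and may not affect your version. Submit a known UniProt membrane protein alongside a singly altered copy. If only the copy shows helices, you need the workaround.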